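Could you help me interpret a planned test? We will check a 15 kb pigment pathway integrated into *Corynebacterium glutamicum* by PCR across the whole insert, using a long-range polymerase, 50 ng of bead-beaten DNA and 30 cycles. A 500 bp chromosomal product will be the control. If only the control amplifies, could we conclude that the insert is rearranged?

Your test needs an unbroken molecule, whereas your control needs only a scrap. Mechanical disruption chops up DNA, so short targets survive while long ones disappear. With pieces of perhaps 2–8 kb, you could discard a perfectly good strain.

Detergents alone may release nothing, but adding Zymolyase can give roughly 20 kb DNA. Although the bacterium has no yeast glucan, the preparation carries protease too, which possibly explains the effect. The evidence is limited to one isolate.

Resuspend cells from 25 ml in 2 ml of salt–EDTA buffer containing 5 mM DTT, 30 units of Zymolyase 100T and 2% each of SDS, Triton X-100 and Tween-80. Incubate at 50°C for 30 minutes, then 37°C for 3 hours, and purify gently. Interpret a missing band only once that DNA supports an equally long control product.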